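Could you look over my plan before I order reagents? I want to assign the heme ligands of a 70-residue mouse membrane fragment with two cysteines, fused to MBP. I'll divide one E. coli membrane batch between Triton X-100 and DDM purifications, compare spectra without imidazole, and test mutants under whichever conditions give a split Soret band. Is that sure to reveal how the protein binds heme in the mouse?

Both samples will be tagged fragments in detergent, so even agreement won't establish coordination in mouse membranes. Your comparison is still the right check. MBP-fused transferrin receptor 1–100 shows a two-thiolate split band with the Triton recipe and largely loses it with DDM, and yours might too.

Solubilize in 1% Triton or 2% DDM, then lower each tenfold, staying imidazole-free. If the spectra agree, choose either. If only one recipe gives a split on repeated purification, keep its detergent and concentrations for wild type and mutants, and report both wild-type spectra as properties of the fusion.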